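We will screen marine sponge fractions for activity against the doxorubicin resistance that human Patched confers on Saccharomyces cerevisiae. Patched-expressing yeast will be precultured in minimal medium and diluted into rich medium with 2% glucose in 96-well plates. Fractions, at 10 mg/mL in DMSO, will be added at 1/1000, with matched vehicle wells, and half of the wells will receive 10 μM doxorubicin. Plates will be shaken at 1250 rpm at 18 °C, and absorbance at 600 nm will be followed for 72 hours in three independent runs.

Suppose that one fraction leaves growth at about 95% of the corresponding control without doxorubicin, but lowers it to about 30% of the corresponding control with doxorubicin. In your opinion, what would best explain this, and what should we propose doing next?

Human Patched can export doxorubicin, allowing yeast that express it to grow at an otherwise inhibitory dose. A compound that blocks this efflux should do little alone but restore sensitivity to the drug, whereas a general antifungal should reduce growth in both conditions.

DMSO can affect yeast growth and permeability, so its contribution is worth estimating. A 1/1000 addition gives 0.1% DMSO, roughly tenfold or more below the levels that usually impair growth. The matched vehicle wells also contain the same amount, with and without doxorubicin. The solvent therefore cannot explain a fall to 30% of control.

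The best explanation is that the fraction, at 10 μg/mL, contains a compound that sensitises the yeast to doxorubicin with little toxicity of its own. Independent effects would have left growth near 95% of the doxorubicin control, so this is a strong hit if it holds across the three runs. Inhibition of Patched-mediated efflux is the leading mechanism to test.

I would propose bioassay-guided purification and structural identification, followed by dose-response curves with and without doxorubicin. To establish dependence on Patched, compare empty-vector yeast at an equally inhibitory doxorubicin dose, and use the drug's fluorescence to measure efflux in both strains. A Patched inhibitor should increase retention preferentially in the expressing strain without lowering Patched protein levels. The purified compound could then be tested for doxorubicin sensitisation in Patched-expressing cancer cells.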